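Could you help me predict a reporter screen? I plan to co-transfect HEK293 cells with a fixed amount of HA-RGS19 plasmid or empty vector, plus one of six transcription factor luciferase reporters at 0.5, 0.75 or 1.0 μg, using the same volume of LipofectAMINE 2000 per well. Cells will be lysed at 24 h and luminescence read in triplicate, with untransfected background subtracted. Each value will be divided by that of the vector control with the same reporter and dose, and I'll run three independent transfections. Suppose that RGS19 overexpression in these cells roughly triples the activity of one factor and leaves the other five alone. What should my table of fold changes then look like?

Let's start with what goes into each entry. We divide background-subtracted light from RGS19 wells by light from vector wells carrying the same reporter at the same dose. Both have the same total DNA and lipid, so reporter strength and dose-dependent changes in delivery largely cancel.

What doesn't cancel is the amount of RGS19. As we add reporter at fixed lipid, we might deliver less RGS19 plasmid and weaken the response. However, the reporter spans only a twofold range, and total DNA changes by less than that. The plasmids also travel in the same complexes, so the cells making light generally make RGS19 too. Even if expression fell by a quarter and the response followed proportionally, threefold would become 2.5-fold. Losing the hit would take a much larger fall, which is unlikely with a working lipid dose.

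We might also wonder about having no co-transfected normalising reporter. Differences between the RGS19 and vector preparations could shift the ratios, but probably by tens of percent and across all six reporters together. That would hardly mimic or conceal one selective tripling.

So we should expect a six-by-three table with one row near 3 at 0.5, 0.75 and 1.0 μg, and five rows near 1 throughout. As a rough guide, that means 2.5–3.5 for the responder and 0.8–1.2 for the others, provided the basal signals sit clearly above background. Raw luminescence may rise with reporter dose, but the fold changes should stay approximately flat.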